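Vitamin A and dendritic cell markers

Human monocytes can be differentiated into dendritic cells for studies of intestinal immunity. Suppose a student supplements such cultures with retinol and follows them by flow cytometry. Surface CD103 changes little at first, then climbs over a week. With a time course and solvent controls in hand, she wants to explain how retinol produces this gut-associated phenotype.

Block the compound's conversion and ask whether its product restores the response. Dendritic cells can oxidize retinol to retinoic acid, so receptor experiments alone leave the active molecule unidentified.

Apply solvent, retinol or retinoic acid, each with and without the aldehyde dehydrogenase inhibitor DEAB. Measure CD103 early and late, and verify by mass spectrometry that retinoic acid production declines.

If DEAB silences retinol while retinoic acid remains effective, investigate the product's receptors. If retinol remains active despite verified inhibition, consider direct action or a different metabolite.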